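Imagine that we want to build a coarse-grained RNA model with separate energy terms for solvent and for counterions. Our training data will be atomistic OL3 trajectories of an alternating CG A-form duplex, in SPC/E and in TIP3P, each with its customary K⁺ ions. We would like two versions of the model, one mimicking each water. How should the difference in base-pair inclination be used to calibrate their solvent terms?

If you pour that whole difference into the solvent term, you miscalibrate it. Much of this helix's higher inclination in SPC/E comes from the accompanying potassium parameters, and your model would carry that error wherever you reused the term.

So enlarge the training set first. Exchange the ion parameters in both directions, holding box size and ion numbers constant. You now have four combinations. Comparing waters at a fixed ion set isolates the solvent, and comparing ion sets in a fixed water isolates the counterions. Calibrate the solvent term on the first comparisons and the counterion term on the second.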